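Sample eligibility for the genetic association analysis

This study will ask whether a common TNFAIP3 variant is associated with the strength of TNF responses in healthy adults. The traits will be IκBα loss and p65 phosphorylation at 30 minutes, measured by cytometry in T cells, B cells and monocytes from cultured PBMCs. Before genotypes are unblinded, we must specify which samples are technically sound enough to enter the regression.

Eligibility will be decided per lineage, using aliquots incubated for 30 minutes at 37°C. Requiring every lineage to respond to PMA would discard sound samples, because monocytes lack a robust response to it, whereas essentially all T and B cells respond even without ionomycin.

T and B cell data will therefore qualify on 50 nM PMA alone, and monocyte data on 100 ng/mL ultrapure LPS. Each lineage will enter the regression when its designated stimulus reduces IκBα and increases phospho-p65 compared with that lineage in vehicle.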